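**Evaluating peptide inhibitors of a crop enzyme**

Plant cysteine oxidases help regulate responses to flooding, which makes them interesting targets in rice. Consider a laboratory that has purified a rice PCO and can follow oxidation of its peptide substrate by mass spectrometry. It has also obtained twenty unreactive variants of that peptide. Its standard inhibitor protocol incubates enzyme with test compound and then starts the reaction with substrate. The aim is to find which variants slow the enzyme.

Before adopting the standard protocol, compare two orders of addition on a few variants. Arabidopsis PCO4, a related enzyme, can run several-fold faster after preincubation with unreactive substrate mimics, so that even an inhibitor appears to activate it. One explanation is that binding without turnover induces a more active shape that outlasts the bound mimic. Enzyme incubated with vehicle undergoes no such change and therefore offers no correction. The mechanism is unproven and the evidence concerns a single enzyme, so the rice protein needs its own check.

Prepare two double-strength solutions, one containing enzyme, Fe(II) and ascorbate, and the other containing substrate and TCEP. For simultaneous addition, place the variant in the substrate solution. For preincubation, place it with the enzyme. Each format needs a vehicle control and an unrelated peptide.

After six minutes at 25 °C, mix equal volumes. Sensible final conditions to start from are pH 8, 0.1 µM enzyme, 20 µM substrate, 200 µM variant, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP. Stop aliquots with formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Select the linear interval separately for every curve, because accelerated reactions bend sooner. For each format, compute:

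R = rate with variant / rate with vehicle

If the formats agree, preincubation remains reasonable. If preincubation lowers R, slow inhibition is possible. If it raises R, suspect priming and screen the whole collection by simultaneous addition, treating preincubation as a separate experiment. Hits must then fall below one by more than control variation and be confirmed by a concentration series in the same format. Residual enhancement means that a variant with R near one may still bind.

Before describing any increase as activation, check that it exceeds the unrelated peptide's effect. Also measure freshly diluted enzyme, since only absolute rates distinguish activation from protection against decay.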